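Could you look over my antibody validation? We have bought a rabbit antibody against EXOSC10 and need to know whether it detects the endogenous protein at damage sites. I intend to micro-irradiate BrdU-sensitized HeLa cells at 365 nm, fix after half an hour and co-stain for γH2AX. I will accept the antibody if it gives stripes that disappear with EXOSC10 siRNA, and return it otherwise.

That rule could make you return a good antibody. In HeLa, the antigen is packed into nucleoli, and even correctly stained stripes can be too indistinct to call. An hour in 40 nM actinomycin D redistributes it to the nucleoplasm and makes the stripes stand out, giving the antibody a fairer test.

Prepare four coverslips: control siRNA and EXOSC10 siRNA, each given either vehicle or that pretreatment before the laser. Resist using a general transcription-blocking dose. The low concentration acts mainly on RNA polymerase I, whereas shutting down polymerase II reduces the recruitment you need to see.

Fix and stain as planned, and photograph everything at one exposure, including unirradiated neighbours. Look for EXOSC10 leaving the nucleoli, and check that the drug has not brightened γH2AX. If it has, repeat with less.

Keep the antibody if either control-siRNA coverslip shows stripes on the γH2AX tracks that are lost in its knockdown partner. If only the pretreated pair passes, write the pretreatment into your staining protocol.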